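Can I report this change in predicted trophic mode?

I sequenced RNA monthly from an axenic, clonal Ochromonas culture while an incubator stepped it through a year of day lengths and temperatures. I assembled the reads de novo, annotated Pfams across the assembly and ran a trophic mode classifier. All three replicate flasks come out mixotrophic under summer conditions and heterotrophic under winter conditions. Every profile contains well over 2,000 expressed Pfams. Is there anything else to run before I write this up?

Go ahead and report it as a predicted shift, using the analysis you have.

The extra check that sometimes matters belongs to environmental metatranscriptomes. There, a species' transcripts have to be picked out of a mixture by their resemblance to a reference database. Genes missing from that reference look unexpressed, and this can create or erase a seasonal switch. With such data you would repeat the binning against a second database and see whether the calls survived.

Your flasks hold one axenic clone, and you annotated its whole assembly. No taxonomic reference decided which transcripts counted as Ochromonas, so there is no binning to repeat.

Just confirm the routine details. Keep the model's selected features, fill absent ones with zeros, and apply the scaler fitted to the training data. Your profiles comfortably clear a completeness rule such as more than 800 expressed Pfams. Show the calls for each flask by month, and describe them as predictions from expression. A claim that the cells actually changed their feeding would need feeding measurements.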